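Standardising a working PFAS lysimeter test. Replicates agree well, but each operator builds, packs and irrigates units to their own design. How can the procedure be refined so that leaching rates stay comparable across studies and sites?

Since replicates agree, the method is repeatable, and the job is to fix the choices that differ between operators. I'd write one protocol around the easiest existing design to reproduce, specifying the following:

- Use one geometry and material, such as HDPE or stainless steel, 15 cm wide with 30 cm of soil.
- Fix the outlet suction, and use stainless mesh or minimal coarse gravel as the base. Air-water interfaces in drained sand can delay PFOS by very roughly 65 mm of drainage per centimetre. Keep any underlayer's delay below about a tenth of total drainage, check it against bromide under unsaturated flow, and extract the layer with its pore water afterwards.
- Pack weighed 5 cm lifts at a set moisture content below saturation to a target dry density, roughening between lifts.
- Standardise the irrigation solution, intensity, daily depth and rest periods, and verify delivery by weight.
- Use the same conditioning, bottles, blanks and sample preparation.

Report cumulative release per kilogram of dry soil and as a fraction of the initial PFAS mass, against both liquid to solid ratio and pore volumes. Time alone compares poorly. A bromide pulse will reveal differences in flow.

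Then have every operator run one homogenised reference soil in triplicate, using both their old design and the shared one, with a single analytical lab. That measures reproducibility and links earlier results to new ones. Where sites need intact cores or natural rain, keep a reference unit alongside.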